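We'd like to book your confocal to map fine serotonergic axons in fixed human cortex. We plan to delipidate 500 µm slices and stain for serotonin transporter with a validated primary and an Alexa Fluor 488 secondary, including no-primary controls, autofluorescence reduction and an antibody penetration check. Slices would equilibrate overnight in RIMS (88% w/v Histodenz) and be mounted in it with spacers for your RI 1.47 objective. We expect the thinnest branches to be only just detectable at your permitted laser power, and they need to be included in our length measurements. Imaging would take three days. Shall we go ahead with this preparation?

A thin axon offers few transporter molecules to label, so it leaves staining with only a small number of dye molecules attached. Your validated primary, no-primary controls and penetration check address whether they are in the right places. Spacers prevent compression, and RIMS is a close match for the objective, so distortion and spherical aberration are not my main worries.

Those dye molecules then sit overnight, and for up to three more days, in extremely concentrated Histodenz. That is iohexol, which carries three iodine atoms per molecule. Such a medium is not necessarily inert toward fluorophores, and there is a real risk that Alexa Fluor 488 will be quenched or lose signal during the soak, before the laser ever reaches it. I can't say how large the loss would be in your slices, but you expect the finest branches to be barely visible and cannot raise the power. The light they do emit must also escape through thick tissue and compete with residual human cortical autofluorescence, which is strong in the green.

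Thick fibers would survive a modest loss and give convincing images, while thin ones would break into dots or vanish. You would measure less length, possibly less still on the third day. The no-primary control cannot reveal missing signal, and the penetration check could pass on bright fibers alone. Slower scanning might recover some, at the cost of more time and bleaching.

The secondary is easy to change at this stage. A far-red dye faces less scattering and background, and its slightly poorer resolution matters little for tracing separated axons, although its brightness in this medium and on this detector still needs establishing.

I would switch to Alexa Fluor 647 and try one slice before staining the rest. Image the same fine, near-surface branches in buffer, after overnight RIMS and three days later, including a deep field at both RIMS time points. If they remain traceable, book the three days. If they drop out, hold the booking and move to a non-iodinated medium of matching index.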